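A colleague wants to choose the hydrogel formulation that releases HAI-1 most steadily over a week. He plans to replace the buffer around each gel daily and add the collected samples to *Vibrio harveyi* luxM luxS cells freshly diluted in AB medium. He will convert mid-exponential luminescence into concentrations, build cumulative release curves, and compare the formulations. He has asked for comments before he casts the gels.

Test the cells with HAI-1 both alone and alongside low AI-2 before committing any gel samples. Under the proposed conditions, one luxM luxS strain is known to give about a thousandth as much light with HAI-1 as with equimolar AI-2. Nevertheless, HAI-1 approximately doubles its response to low AI-2. With cells like these, a gel that releases well could appear to release almost nothing. The outcome is not uniform between laboratories, so the work should proceed as follows.

1. Dilute three independent overnight cultures 1:100 in AB. Give each vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both, and record light per OD600 at a fixed mid-exponential time.
2. Choose the format from that plate. If HAI-1 is almost dark alone but raises the AI-2 response, include 0.25 µM AI-2 in all assay wells. If it is bright alone, keep the original format. If it has neither effect, confirm the stock with an HAI-1 reporter.
3. Put D-HAI-1 standards on every plate, including zero and a series extending well below 0.1 µM. Match their buffer content to the samples, and include buffer from unloaded gels to reveal effects on growth or light.
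4. Assay several dilutions of each sample, and use only those on the rising part of the standard curve. The boost grows no further above 0.1 µM HAI-1, so saturated wells could make a declining release rate look steady. Replicate the wells, since the whole range is only about twofold.
5. Multiply each interpolated concentration by its total dilution factor and the collected buffer volume. This gives the active HAI-1 recovered that day, and the running sum gives the cumulative curve.

With those changes the plan should go ahead, and he should select the gel whose daily amounts stay measurable and vary least across the week.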